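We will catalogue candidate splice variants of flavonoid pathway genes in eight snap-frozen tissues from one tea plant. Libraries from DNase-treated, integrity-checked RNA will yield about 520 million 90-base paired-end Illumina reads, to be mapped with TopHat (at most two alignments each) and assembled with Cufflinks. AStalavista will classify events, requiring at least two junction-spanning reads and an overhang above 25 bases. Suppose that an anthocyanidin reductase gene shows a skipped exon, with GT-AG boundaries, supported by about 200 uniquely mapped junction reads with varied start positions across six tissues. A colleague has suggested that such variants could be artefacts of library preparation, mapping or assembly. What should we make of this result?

Let's put the evidence beside what each artefact could produce. We have roughly 65 million reads per tissue and about 33 junction reads in each positive tissue, against a threshold of two. A 90-base read with more than 25 bases on each side allows about 40 start positions, so varied starts indicate many separate fragments, which PCR duplication of one accident cannot supply.

Could library preparation create the junction repeatedly? Random chimeras would scatter their breakpoints. Reverse transcriptase template switching can recur, but it favours short direct repeats and has no preference for splice sites. To explain our result, it would have to remove exactly one exon at GT-AG boundaries in six libraries. That is unlikely without a conspicuous repeat at the junction.

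Could mapping mislead us? Tea has duplicated flavonoid genes, but these reads map uniquely, and a 26-base anchor has roughly 10^15 possible sequences against a genome of about 3 billion bases. Chance placement is negligible. We would need a nearly identical, unrepresented gene copy lacking precisely that exon, which is far less likely than ordinary skipping. Cufflinks can join distant exons into the wrong full-length isoform, but our junction is observed directly in reads and does not depend on that step.

We should therefore accept this as a well-supported exon-skipping event in the plant's RNA and catalogue it. Comparing skipping with inclusion reads will tell us how common it is. Its full-length structure and function remain open, and flanking RT-PCR with sequencing would be ordinary confirmation before functional work.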